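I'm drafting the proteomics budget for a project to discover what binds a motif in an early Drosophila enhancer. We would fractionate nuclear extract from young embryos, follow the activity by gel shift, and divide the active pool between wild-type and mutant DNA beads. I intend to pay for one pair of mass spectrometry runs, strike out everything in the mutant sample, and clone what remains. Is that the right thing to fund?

Striking out everything in the mutant sample is the risky part. Mutant beads can catch a little of the real factor, and even fractionated embryo extract gives enough background to hide it.

Budget for a small gel-based pilot first. Split the pool at 0.15 M KCl with 15 µg/mL poly(dI-dC) between the two bead types, then transfer each supernatant to an equal volume of fresh beads of the other type. The final mutant beads thus receive extract already depleted of factor. Wash all four sets with increasing salt, elute with 1 M KCl, and run gel shifts and silver stains. The first-round pair represents your current plan, which may prove just as good.

Allow for a long list even after crossing, perhaps over a hundred proteins. Rank them by spectral count after subtraction, and fund testing of the leaders singly and together, followed by competition and supershifts.

Spend your two runs on a scaled-up cross if it reduces background or control activity and keeps most wild-type activity. If it doesn't, spend them on the single pass.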